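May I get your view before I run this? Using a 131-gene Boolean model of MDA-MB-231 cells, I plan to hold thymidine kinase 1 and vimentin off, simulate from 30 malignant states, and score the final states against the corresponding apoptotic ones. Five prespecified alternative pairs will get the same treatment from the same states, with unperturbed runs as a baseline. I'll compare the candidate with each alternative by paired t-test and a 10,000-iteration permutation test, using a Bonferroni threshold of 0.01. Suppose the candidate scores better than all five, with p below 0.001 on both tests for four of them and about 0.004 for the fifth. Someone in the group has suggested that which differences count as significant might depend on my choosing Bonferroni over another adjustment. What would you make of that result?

The choice of adjustment matters when a p-value falls between the cutoffs that different methods would set, so let me see whether any of yours do. You have five prespecified comparisons, and 0.05 divided by five gives your threshold of 0.01. Your weakest result, about 0.004, becomes about 0.02 after Bonferroni adjustment, and the other four become less than 0.005. All five pass.

Would another method take any away? Holm, Hochberg and Benjamini–Hochberg all reject at least what Bonferroni rejects at the same overall level, and Šidák is slightly more lenient too. They could only add significant comparisons, and you have none left to add. Sharing the candidate and the starting states makes the comparisons correlated, but Bonferroni remains valid under that dependence. Even counting the two tests separately, as ten comparisons, gives a threshold of 0.005, which the fifth would still meet. Ten thousand permutations also give enough resolution to distinguish 0.004 from 0.01.

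So the choice of correction makes no difference to this result, and I would run it as planned and report the paired score differences with their p-values. You could conclude that, in this model and across these starting states, holding thymidine kinase 1 and vimentin off brings the network significantly closer to the apoptotic states than any of the five alternative pairs.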